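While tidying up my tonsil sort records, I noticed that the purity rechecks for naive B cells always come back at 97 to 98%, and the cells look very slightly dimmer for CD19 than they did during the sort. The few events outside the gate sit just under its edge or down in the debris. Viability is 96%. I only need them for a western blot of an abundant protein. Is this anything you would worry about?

No, that is a good sort, and 97 to 98% purity with 96% viability is ample for a western of an abundant protein.

Slightly dimmer CD19 on reanalysis is normal, because the fluorochrome bleaches a little in the laser and some antibody comes off. Cells sorted near the boundary can also fall just outside it when measured again, so those events are most likely the same B cells. Real contamination would usually form a separate population, and since debris counts against your percentage, the true purity is probably a little higher.

Keep the sort as it is. Just wash the cells in protein-free PBS before lysis, so that serum or BSA from the collection tube doesn't distort your protein assay or loading.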